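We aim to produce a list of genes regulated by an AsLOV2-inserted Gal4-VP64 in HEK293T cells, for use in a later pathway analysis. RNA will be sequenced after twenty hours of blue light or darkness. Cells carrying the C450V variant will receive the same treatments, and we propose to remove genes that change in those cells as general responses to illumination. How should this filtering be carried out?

Applying that filter immediately could discard real targets and distort the pathway analysis. C450V can still change this switch's reporter output some twentyfold after overnight light, so genes responding in those cells may depend on AsLOV2. Q513L is unresponsive in this switch, but reports vary between laboratories, and we will qualify the control ourselves before sequencing.

We will measure an unsaturated, autofluorescence-corrected reporter for C450V, Q513L, the parent and Gal4-VP64 without AsLOV2. Each will receive darkness or the exact exposure planned for sequencing. A mutant will qualify only if its dark/light ratio is near one and its absolute output matches the dark parent, since inactivity also produces flat readings. If the switch is off in darkness, we will also confirm mutant expression.

For each gene, we will estimate the parent's log fold change with light minus the qualified control's. Samples lacking AsLOV2 will identify light effects independent of the domain. If neither mutant qualifies, we will treat neither as locked and use the samples lacking AsLOV2 for that subtraction.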